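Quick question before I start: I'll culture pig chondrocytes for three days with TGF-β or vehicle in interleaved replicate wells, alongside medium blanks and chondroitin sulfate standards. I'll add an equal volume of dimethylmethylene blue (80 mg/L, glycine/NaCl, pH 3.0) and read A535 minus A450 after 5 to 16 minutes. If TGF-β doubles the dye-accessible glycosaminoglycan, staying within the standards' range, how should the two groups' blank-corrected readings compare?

Dimethylmethylene blue shifts its absorbance when it binds sulfated glycosaminoglycan, raising A535, while A450 serves as a reference for background differences between wells. Subtracting the medium blank removes the baseline from dye and medium. What remains is approximately proportional to accessible glycosaminoglycan over the linear part of the standard curve, and your equal-volume addition gives every well the same 40 mg/L of dye.

The timing is the part I'd think about, because the dye complexes eventually aggregate and settle. To distort the ratio much, one group would have to lose substantially more of its signal within those 5 to 16 minutes. That's a short wait for an undisturbed plate, interleaving spreads the reading times across both groups, and the standards age alongside them, so I'd expect little effect.

The TGF-β wells should therefore give about twice the blank-corrected reading of the vehicle wells, and concentrations read from your chondroitin sulfate curve should show the twofold increase.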